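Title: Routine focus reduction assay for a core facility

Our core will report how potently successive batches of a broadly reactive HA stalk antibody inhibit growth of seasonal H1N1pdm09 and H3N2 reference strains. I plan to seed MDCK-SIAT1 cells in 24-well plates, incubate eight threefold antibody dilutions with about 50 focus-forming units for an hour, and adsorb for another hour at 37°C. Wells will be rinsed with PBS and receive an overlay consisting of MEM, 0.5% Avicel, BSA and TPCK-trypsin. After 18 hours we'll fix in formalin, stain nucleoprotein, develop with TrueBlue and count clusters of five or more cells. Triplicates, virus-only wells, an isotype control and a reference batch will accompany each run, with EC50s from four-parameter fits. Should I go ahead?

Let's follow the antibody and virus through one well. Even 0.1 µg/ml of IgG in roughly 100 µl is about forty billion molecules, against perhaps thousands of virions carrying a few hundred HA trimers each, so the antibody will not be depleted. Fifty foci fit comfortably in about two square centimetres, and eight threefold dilutions span roughly 2,000-fold. Avicel should limit distant spread, while BSA in place of serum leaves the trypsin active.

Timing matters more. Antibody is present for two hours, then we rinse it away and allow 18 hours of growth. At roughly six to eight hours per cycle, that gives two or three rounds of replication. If the rinse leaves around 1% behind, newly made HA meets almost no antibody during that time.

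That would matter little for an antibody acting mainly on attachment. A stalk antibody can ride into the endosome on the incoming virion and block fusion, which we would capture. However, it can also hinder trypsin cleavage of new HA, impede progeny release and block subsequent rounds of entry. In this protocol, any virion that escapes initially can build an essentially uninhibited focus, easily passing our five-cell threshold.

We could therefore obtain tidy curves that measure entry neutralisation while understating growth inhibition, possibly by different amounts for H1N1 and H3N2. The isotype control would not reveal this. The reference batch would support comparisons of entry blocking, but it undergoes the same washout and cannot recover the missing activity.

I am fairly confident that this risks misrepresenting the potency you intend to report, although the size of the shift will depend on the antibody and strain. I would go ahead with one change: include antibody in each well's overlay at its matching concentration for the full 18 hours, treating the isotype control and reference batch the same way.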